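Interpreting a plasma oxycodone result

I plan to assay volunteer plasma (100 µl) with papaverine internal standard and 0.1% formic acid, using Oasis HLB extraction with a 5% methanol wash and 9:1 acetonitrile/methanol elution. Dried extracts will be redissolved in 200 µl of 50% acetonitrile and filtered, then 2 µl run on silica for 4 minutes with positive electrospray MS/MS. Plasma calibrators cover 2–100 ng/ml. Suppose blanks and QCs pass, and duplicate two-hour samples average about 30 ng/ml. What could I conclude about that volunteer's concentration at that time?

The result rests on the oxycodone-to-papaverine response ratio behaving the same way in the volunteer's plasma as in the calibrators. A reading of 30 ng/ml lies comfortably within the 2–100 ng/ml range, and the twofold dilution on reconstitution cancels because calibrators undergo the same preparation. Consistent extraction or filtration losses cancel for the same reason.

The main question is whether residual plasma components alter ionisation. A 5% methanol wash removes salts and very polar material, but some phospholipids can survive HLB extraction. Papaverine is structurally different from oxycodone and need not co-elute with it, so it may not track suppression exactly. Duplicates would not reveal this, since both contain the same plasma.

However, suppression common to all plasma is already built into the calibration. Only a difference between this volunteer's plasma and the calibrator plasma, affecting the two compounds unequally, would bias the answer. For a true concentration of 20 or 45 ng/ml to read as 30, the ratio would need to rise by half or fall by a third. That is unlikely here, because the sample is cleaned up and only 2 µl of the 200 µl extract is injected, equivalent to just 1 µl of plasma. Passing QCs support the calibration, although they do not test every donor's matrix, and nothing described suggests an unusual specimen. As a rough estimate, any remaining bias would be around 10% or less, within ordinary assay uncertainty.

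The reasonable conclusion is that this volunteer's plasma oxycodone concentration was about 30 ng/ml at two hours, with the usual 15% acceptance tolerance suggesting roughly 25–35 ng/ml as a practical guide. This represents parent drug, bound and unbound together, at that sampling time. It can be reported as measured, although one time point does not establish the peak concentration or overall exposure.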